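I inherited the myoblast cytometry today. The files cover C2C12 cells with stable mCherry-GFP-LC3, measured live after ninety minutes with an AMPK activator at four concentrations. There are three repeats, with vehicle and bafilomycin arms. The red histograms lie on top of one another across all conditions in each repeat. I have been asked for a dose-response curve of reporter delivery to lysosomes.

Can I trust red as a denominator? I couldn't if it were being digested while green was being quenched, because the common decline would divide out. Then I would need individual channel losses, each corrected with a treated mCherry-GFP line lacking LC3. But these histograms overlap, so there is no red decline to cancel anything.

I'll take the ordinary per-cell GFP/mCherry, normalise well medians to vehicle, and plot them against concentration, checking that bafilomycin prevents any drop. Other groups' experience with mCherry varies, so I'll redo the overlays for any later time point.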